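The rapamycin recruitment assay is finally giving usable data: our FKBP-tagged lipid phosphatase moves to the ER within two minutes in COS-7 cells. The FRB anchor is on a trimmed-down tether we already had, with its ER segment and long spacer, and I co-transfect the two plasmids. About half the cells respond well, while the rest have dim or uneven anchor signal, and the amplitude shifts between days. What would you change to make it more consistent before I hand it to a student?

I would replace the anchor with a standard ER-targeted FRB and deliver both parts on one plasmid. Co-transfection explains variable ratios, but uneven signal also makes me suspect the trimmed tether. An artificial end can cause degradation, and a long disordered spacer can cluster once its plasma membrane anchor is removed. Yeast Ist2 can do this, but not every tether does, so check yours as described below.

Use FRB and a monomeric fluorescent protein on the cytochrome b5 or Sac1 tail anchor, keeping the tail at the very C terminus. Put the anchor first and the phosphatase after an IRES, which usually gives the anchor excess you need for complete recruitment. P2A is an alternative for roughly equal expression, but put the anchor last and check for uncleaved fusion. If the phosphatase must reach the plasma membrane from the ER, the spacer may matter, so try a long synthetic linker and confirm both even ER signal and the lipid response.

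Before recloning, transfect the old anchor alone beside a standard one, with a luminal ER marker. Patchiness at low expression, or fragments on a blot, implicates the construct, and choosing dimmer cells is unlikely to fix that. Whorls only in bright cells indicate overexpression. If it looks clean, keep it and fix the delivery, starting with two or three parts anchor plasmid to one part phosphatase.

For the student's protocol, I would fix these conditions:

- Transfect at 60 to 70% confluence with the same DNA preparations, and image 18 to 24 hours later at a constant temperature.
- Use single-use rapamycin aliquots in DMSO, diluted fresh to 100 nM final. Add a generous volume of prewarmed solution so that mixing is reproducible.
- Select cells before stimulation using preset brightness limits in both channels and unchanged acquisition settings.
- Record a one-minute baseline and quantify fractional cytosolic depletion, with vehicle and catalytically dead controls for the lipid readout.

Plot amplitude against the anchor to phosphatase ratio in your existing data. If the days fall on one curve, expression explains the drift. If variation persists or the project will run for months, make a stable anchor line and sort for moderate expression.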